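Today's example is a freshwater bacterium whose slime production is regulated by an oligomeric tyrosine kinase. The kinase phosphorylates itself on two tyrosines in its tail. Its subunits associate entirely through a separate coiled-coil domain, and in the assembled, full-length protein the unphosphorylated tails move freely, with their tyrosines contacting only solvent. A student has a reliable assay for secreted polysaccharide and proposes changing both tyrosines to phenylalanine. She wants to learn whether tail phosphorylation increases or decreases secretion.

Should we let her go ahead? Ask what phenylalanine takes away. It removes a hydroxyl, and with it both the place where phosphate attaches and any bond that hydroxyl was making.

That second loss can cause trouble in Wzc-like kinases, where an unphosphorylated tail may hold on to the subunit next door. There, phosphate and phenylalanine can both release the hold, and you can read the regulation upside down. For such a protein, you would keep the tail and compare a catalytically dead kinase, a phosphatase mutant and the two combined.

But look at what holds her protein together. The coiled coil does that job, and the tyrosines touch only solvent. There is no hydroxyl contact to lose. Phenylalanine is a reasonable stand-in for the unphosphorylated state, and her plan is sound.

So here is what she does. First, she replaces both codons at the native locus, keeping the normal promoter, and sequences the gene. Second, she grows independent cultures of mutant and parent in the same medium and harvests them at the same growth stage. Third, she measures polysaccharide and divides by biomass. She needs numbers here, because an already slimy colony can make more polymer without looking different.

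Fourth, she runs the ordinary blots. One shows whether the mutant kinase is as abundant as the parent's, and the other shows whether its phosphotyrosine signal has gone. Of course, a blank mutant lane means something only if she can detect a signal from the normal protein.

Then she reads the result directly. With comparable protein levels, less polymer from the mutant indicates that tail phosphorylation promotes secretion, and more polymer indicates that it holds secretion back. No change means she has detected no effect under those conditions. If she wants to know which tyrosine matters, she can then replace them one at a time.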